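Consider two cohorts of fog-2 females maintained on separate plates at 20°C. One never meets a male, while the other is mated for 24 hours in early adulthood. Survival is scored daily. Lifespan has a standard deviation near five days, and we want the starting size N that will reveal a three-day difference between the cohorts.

An age-related death is observed only when nothing removes the female first. Thus deaths = N × (1 − r − h − w), where the fractions represent vulval rupture, internal hatching and wall desiccation. In virgins, h is zero and w is tiny, but r can exceed half. After brief mating, r nearly vanishes while h approaches half. Either way, budget for 0.40–0.45 remaining. For 80% power we require 16 × (5/3)² ≈ 45 deaths, so N ≈ 100–113, excluding failed matings. Findings vary among laboratories, so measure each fraction in a lifelong pilot.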